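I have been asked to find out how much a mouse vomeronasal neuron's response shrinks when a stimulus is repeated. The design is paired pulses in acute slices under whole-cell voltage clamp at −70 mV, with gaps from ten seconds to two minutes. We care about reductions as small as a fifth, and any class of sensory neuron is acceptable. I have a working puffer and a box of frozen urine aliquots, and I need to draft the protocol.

My readout is a ratio within one cell, so current size comes first. Urine at 1:100 activates many neurons but gives only about 2–4 pA. A fifth of that is roughly 0.6 pA, comparable to recording noise.

I will use 10 nM 17β-estradiol 3,17-disulfate (E1050), freshly diluted from DMSO stock, and plan around 500 pA in responders. The same reduction then becomes about 100 pA. The price is screening. I will patch in the apical layer and expect perhaps one responder in ten, possibly fewer than one in a hundred.

In each responder, I will start with focal 5 s pulses and find the rest period that restores the first peak. Then I will run the pairs, calculating 1 − I(second)/I(first) for each gap. Fully rested repeats will show me rundown and trial-to-trial scatter.

The large amplitude rests on a few cells from one laboratory's InsP3 receptor mutant mice, so I will first confirm it with our animals and internal solution. My conclusions will apply to steroid-sensitive apical neurons.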